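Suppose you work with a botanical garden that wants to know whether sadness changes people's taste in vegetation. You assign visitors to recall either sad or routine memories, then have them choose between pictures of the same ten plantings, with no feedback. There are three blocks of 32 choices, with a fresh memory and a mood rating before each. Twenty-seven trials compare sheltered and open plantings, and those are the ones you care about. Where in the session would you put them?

Most of you will say nine per block, since we top up the mood each time. But people can report feeling sad all over again while that sadness steers their choices less and less. So put all twenty-seven in the first block, keep only essential fillers beside them, and declare that block's group comparison your primary test in advance.

Let's see what is at stake. Imagine that the effect halves with each block. Your even schedule averages one, a half and a quarter, which comes to about 0.58 of the starting effect. The sample you need grows as one over that number squared. You now have to recruit about three times as many visitors, purely because of trial order.

Treat that as a planning figure. The evidence is sparse, and we don't know the cause, although the pictures losing their novelty may contribute. Check your own pilot by graphing the gap between the groups' choices in each block, because ratings cannot tell you this. Spread the trials if that gap holds, or if the time course is your question. And if you add feedback, learning may change the pattern.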